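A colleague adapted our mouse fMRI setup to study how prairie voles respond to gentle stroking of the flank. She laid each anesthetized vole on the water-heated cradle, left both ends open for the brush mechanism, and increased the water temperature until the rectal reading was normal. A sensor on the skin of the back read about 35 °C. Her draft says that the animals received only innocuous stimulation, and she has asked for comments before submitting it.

The claim needs a measurement from the underside. Neither sensor was where the heat entered, and open ends increase the loss that the floor must replace through a small contact patch. In mice, equally reassuring core and back readings can accompany 44–47 °C at the cradle surface, beyond the 40–42 °C at which heat nociceptors become active. Voles differ in fur and size, so their values must be measured.

She should restore the same coil, openings and water settings, and use thin optical probes calibrated inside the magnet. Once a vole's core has stabilized, she should record the interface over the pipe loop, at mid-trunk and at the front, plus back, scalp and air, and report each value.

Anything over about 39 °C calls for an enclosure warmed to near core temperature, ideally with a grid support. Belly, back and rectum should then agree with the target to about 0.5 °C. In that event, the draft should acknowledge possible background noxious heat, whose influence on the stroking response is unknown.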